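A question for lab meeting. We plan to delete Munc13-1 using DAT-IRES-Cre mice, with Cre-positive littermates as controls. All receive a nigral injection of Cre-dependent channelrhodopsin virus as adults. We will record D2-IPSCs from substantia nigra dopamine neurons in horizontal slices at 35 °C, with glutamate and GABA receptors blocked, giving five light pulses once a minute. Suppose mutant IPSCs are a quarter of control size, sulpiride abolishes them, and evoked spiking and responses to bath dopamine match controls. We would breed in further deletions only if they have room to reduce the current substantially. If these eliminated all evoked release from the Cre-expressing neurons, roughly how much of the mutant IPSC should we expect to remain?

The first thing to settle is whose dopamine produces that remaining quarter. Sulpiride identifies the receptor, and the normal bath response argues that the receptors and their potassium channels work, but neither identifies the source. If some release came from cells that escaped Cre, further conditional deletions would leave it untouched.

That would be a real concern with a stimulating electrode, which recruits nearby fibers regardless of genotype. Here, though, Cre controls both the deletion and the channelrhodopsin. A dopamine neuron lacking Cre keeps its Munc13-1 but also fails to respond to light, as do passing noradrenergic or serotonergic axons. Even if serotonin terminals had taken up extra dopamine in the mutants, you would not be stimulating them directly.

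Could the illuminated cells recruit those sources indirectly? Glutamate and GABA receptors are blocked, and any other relay depending on transmitter from the Cre-expressing cells would disappear with their release. Electrical coupling strong enough to fire an unlabeled population seems unlikely. Cre-independent viral expression is possible, but it is usually too weak to drive much spiking.

The genotypes are also well matched. Both carry the Cre allele, so its effect on dopamine transporter levels is shared, and comparable spiking argues against unequal stimulation. Lifelong deletion might encourage compensation by other Munc13 proteins, and a few cells might activate the virus without losing both floxed alleles. Either way, that release still comes from Cre-expressing neurons and falls within what you propose to eliminate. Photocurrent in the recorded cell will persist, but it is insensitive to sulpiride.

I would therefore expect essentially none of the mutant IPSC to remain, with any remnant near the noise. The whole residual quarter is available for further deletions to reduce, so the breeding meets your criterion. Measure it as the sulpiride-sensitive current so that photocurrent cannot resemble a floor. I am quite confident about the available room, though whether your particular deletions will remove all release remains open.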